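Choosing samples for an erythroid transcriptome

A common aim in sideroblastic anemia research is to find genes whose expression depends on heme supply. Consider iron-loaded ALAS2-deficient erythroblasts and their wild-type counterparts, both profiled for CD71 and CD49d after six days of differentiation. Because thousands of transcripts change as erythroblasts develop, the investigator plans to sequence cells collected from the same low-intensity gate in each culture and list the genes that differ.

A shared gate may capture different stages. Heme-deficient, iron-loaded cells can show less of both markers despite being less mature, so neither marker validates the other, and stage differences may contaminate the gene list. Instead, rank the cultures by nuclear condensation and size on blinded cytospins. Check that ranking by restaging mutants differentiated with 1 mM 5-aminolevulinic acid. Then sequence unsorted mutants against wild type harvested earlier, when it looks no more mature. Delay alone is unlikely to explain deficits that remain. Evidence for the marker shift is limited, so compare both readouts yourself.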